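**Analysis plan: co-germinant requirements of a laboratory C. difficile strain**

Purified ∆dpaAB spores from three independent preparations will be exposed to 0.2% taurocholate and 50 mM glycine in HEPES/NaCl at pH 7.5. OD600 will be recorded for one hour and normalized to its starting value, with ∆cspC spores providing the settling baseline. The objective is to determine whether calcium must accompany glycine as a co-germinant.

The primary comparison will be untreated buffer with no added calcium versus 3 mM CaCl2. Depleted buffer is unsuitable because germination appears to need low-micromolar calcium, probably as a cofactor, so depletion would make the signal look essential. Germination without added calcium will establish that the signal is dispensable.

Separately, we will titrate 0–50 µM EGTA, sampling densely at 2–10 µM. At the lowest largely blocking dose, we will compare no addition, EGTA, equimolar CaCl2, and both. At least partial rescue, without stimulation by calcium alone, will support a distinct trace requirement.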